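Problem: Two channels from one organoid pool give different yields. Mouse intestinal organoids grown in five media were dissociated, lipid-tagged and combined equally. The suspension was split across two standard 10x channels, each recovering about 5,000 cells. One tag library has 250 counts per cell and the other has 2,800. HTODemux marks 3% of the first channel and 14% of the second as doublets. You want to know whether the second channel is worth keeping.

Keep it, and suspect the caller first. Deeper tag data can make HTODemux misread singlets as doublets. Both channels should show about 3.2%: 0.8% per 1,000 cells, times the four fifths of pairs that mix samples.

Reprocess both with deMULTIplex2 or demux_tags. Don't top up the shallower library unless it is noisy, as 100 counts is generally adequate. Support for this effect is limited, so confirm by thinning the deeper library to 250. Then check that your replacement neither hides doublets, as hashSolo and low-threshold hashedDrops can, nor leaves many cells unassigned, as default hashedDrops can.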